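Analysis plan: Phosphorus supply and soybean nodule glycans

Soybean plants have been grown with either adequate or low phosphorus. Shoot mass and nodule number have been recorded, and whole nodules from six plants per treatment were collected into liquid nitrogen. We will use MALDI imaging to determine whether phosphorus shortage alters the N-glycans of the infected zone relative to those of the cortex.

Preparation. All analyzed nodules will be fixed for 24 hours in 10% formalin and embedded in paraffin. We will avoid fresh-frozen sections, which can return no annotatable glycans, perhaps because glycoproteins are washed out or remain inaccessible. Both treatments will share each slide. Dewaxed, rehydrated sections will undergo 30 minutes of steam retrieval in citraconic buffer near pH 3. They will be dried with no water exchange, preserving the acidity needed for PNGase H+ digestion, and then digested and coated with CHCA.

Annotation. Positive-mode images will be collected at 50 µm. We will accept sodium adducts within 3 ppm and reject hexose oligomers, sialylated assignments and off-tissue signals.

Pilot. Because this preparation has little direct evidence behind it and findings differ between laboratories, one section must first show xylosylated and core-fucosylated glycans, with signal-free cracks. A count near zero will prompt checks of fixation, retrieval and pH before any biological interpretation.

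Comparison. We will calculate relative glycan intensities in each zone and compare the zone differences between treatments, with the plant as the replicate.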